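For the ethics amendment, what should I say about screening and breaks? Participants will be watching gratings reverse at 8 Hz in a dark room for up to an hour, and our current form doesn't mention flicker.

State plainly that 8 Hz reversing gratings can trigger seizures in people with photosensitive epilepsy (roughly 1 in 4,000, some undiagnosed), and can cause migraine, nausea or eye strain. Give the contrast, luminance, size and spatial frequency, and specify whether you mean 8 or 16 reversals per second.

I would commit to the following:

- Exclude anyone with epilepsy, any past seizure or unexplained blackout, a parent or sibling with epilepsy, migraine, or previous symptoms from flicker or stripes.
- Reschedule anyone who is sleep deprived or hungover.
- Limit blocks to about five minutes, with 30 to 60 second rests and a five minute break halfway.
- Keep an experimenter present, provide a key that blanks the screen, and use dim lighting if the experiment allows.
- End the session for headache, dizziness, twitching, confusion or unusual visual symptoms.
- For a seizure, blank the screen, protect the head without restraining, and use the recovery position afterward. Call an ambulance for a first seizure or one lasting five minutes, and report the incident.

The consent form could say: "You will view flickering stripes, which can cause headache, nausea or, rarely, a seizure, even without a previous history. You may stop at any time."

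Put the exclusions in your advertisement too, and hold flicker sessions until the amendment is approved.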